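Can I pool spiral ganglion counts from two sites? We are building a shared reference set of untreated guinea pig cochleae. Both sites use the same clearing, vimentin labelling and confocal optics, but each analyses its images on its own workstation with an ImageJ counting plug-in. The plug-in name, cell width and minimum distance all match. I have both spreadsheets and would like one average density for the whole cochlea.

**Best answer:** People usually pool once the size settings match, but that misses the detection threshold. If you use ITCN, ask each site whether its dialog has a threshold field. The UC Santa Barbara version does. The official ImageJ download reportedly does not, runs at 0.0 and gives roughly 1.6 times the manual count.

Ideally, both sites should use Santa Barbara's at 0.1. Otherwise, multiply only the densities obtained at 0.0 by 0.63 before pooling. That factor is provisional, so check it against blind hand counts of identical areas at each site.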